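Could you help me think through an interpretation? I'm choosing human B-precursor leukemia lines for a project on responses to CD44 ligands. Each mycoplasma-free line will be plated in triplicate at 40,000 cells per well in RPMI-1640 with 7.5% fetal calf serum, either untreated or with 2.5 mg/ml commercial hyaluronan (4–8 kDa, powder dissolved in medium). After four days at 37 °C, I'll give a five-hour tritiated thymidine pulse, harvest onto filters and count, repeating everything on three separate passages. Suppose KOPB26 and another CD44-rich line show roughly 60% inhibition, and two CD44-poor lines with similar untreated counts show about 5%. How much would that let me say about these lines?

Let's start with what the counter sees, which is tritium in DNA trapped on a filter. That depends on how many cells remain on day four, what fraction are in S phase, and how much labelled thymidine each incorporates. Death, arrest or poorer labelling could all lower it.

We should ask whether 2.5 mg/ml hyaluronan could do this without any specific response. That is a lot of powder, and it could bring impurities, alter the medium or interfere with labelling. But at 4–8 kDa we have only about 0.3–0.6 mM chains, and roughly 6 mM counterions, a small addition to medium of nearly 300 mOsm. Such short chains also add little viscosity. More tellingly, if the preparation were broadly toxic or spoiled the assay enough to remove 60% of the counts, we would expect the CD44-poor lines to fall too. They receive the same material, start with similar counts and lose only 5%, so a general artefact is an unlikely explanation.

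Now suppose CD44 played no part. We would need some other difference between the lines that makes two sensitive and two resistant, and that happens to follow CD44 expression. With four lines of different genetic backgrounds, that coincidence is possible, although a known hyaluronan receptor is the more economical explanation. This limits what we claim about mechanism without affecting which lines respond.

We could therefore say that this hyaluronan preparation reproducibly and selectively reduces thymidine incorporation in KOPB26 and the other CD44-rich line, consistent with a CD44-mediated response. That is good grounds for choosing them as responders, with the CD44-poor pair as comparators. CD44 knockout or blockade would then test receptor dependence, and viable counts with a death stain and cell cycle profile would tell us whether the cells die, arrest or both.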